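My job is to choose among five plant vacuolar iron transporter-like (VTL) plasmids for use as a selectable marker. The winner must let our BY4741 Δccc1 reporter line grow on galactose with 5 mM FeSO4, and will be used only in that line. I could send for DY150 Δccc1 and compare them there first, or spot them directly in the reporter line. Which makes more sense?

I'd be rejecting constructs after seeing them in just one strain, and a strain can mask a real activity. Some VTLs do rescue in DY150 and not in BY4741, though no one knows why. That would mislead me if I took poor growth to mean that a protein can't transport iron.

But I'm only asking what works in our line. A plasmid that rescues solely in DY150 is as useless to me as an inactive one, so that comparison couldn't change my choice.

I'll go straight to the reporter line, spot fivefold dilutions with and without iron, and keep whichever plasmid most clearly outgrows empty vector.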